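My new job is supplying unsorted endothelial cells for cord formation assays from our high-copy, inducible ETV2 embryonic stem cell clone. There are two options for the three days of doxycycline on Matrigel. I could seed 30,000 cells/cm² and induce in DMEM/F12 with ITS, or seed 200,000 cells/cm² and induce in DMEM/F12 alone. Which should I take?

The first option asks one step to multiply cells and change their identity. Conditions that favour growth needn't favour conversion, so a fuller dish may hold a smaller share of what I want. Here the growth support is spare room plus ITS, which contains insulin. I could end up with a mixed population and blame poor cords on endothelial function.

Adding insulin during ETV2 induction can lower purity, though the mechanism is unsettled, while dense cultures in unsupplemented medium can exceed 95%. I'll take the second option, with 1 µg/mL doxycycline on a nearly confluent layer. Since reports from other labs disagree, I'll include an equally dense ITS well and compare CD31/CD144 staining on day 3. I'll let the count drop during induction, then regain it on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.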